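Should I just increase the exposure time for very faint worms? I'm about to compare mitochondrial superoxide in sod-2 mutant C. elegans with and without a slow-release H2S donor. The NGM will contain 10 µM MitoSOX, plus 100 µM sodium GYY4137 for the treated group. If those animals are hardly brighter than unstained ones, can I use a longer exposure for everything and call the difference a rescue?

A weak signal tells you that a target is scarce only if the probe is still able to report it. Sodium GYY4137 can quench MitoSOX when they share a plate at your doses. The chemistry is unresolved, but it happens without any worms present, and a longer exposure won't distinguish it from rescue.

Pour a donor set and a vehicle set of seeded plates, with dye in half of each, and leave the worms off. Prepare and incubate them exactly like your experimental plates. Within each set, subtract the undyed reading from the dyed one. Oxidize both dyed groups equally if the control is too weak to read. If the donor set comes out lower, your combined plates can't answer the question.

The next thing to attempt is treatment without dye, followed by a wash and staining without donor. Give a few vehicle worms a short donor exposure right before the wash, and check that they stain normally. This approach still needs validation, as internalized donor could interfere and the effect could wear off. Failing that, validate a different redox sensor with the donor. Don't claim rescue from the faint worms alone.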